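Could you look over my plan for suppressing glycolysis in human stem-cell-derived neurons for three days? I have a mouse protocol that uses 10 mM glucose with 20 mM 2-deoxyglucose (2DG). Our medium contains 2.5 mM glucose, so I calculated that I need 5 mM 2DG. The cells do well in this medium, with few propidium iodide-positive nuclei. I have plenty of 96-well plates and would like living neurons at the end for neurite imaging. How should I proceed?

The detail that matters is your 2.5 mM glucose. You have preserved the 1:2 ratio, but in mouse neurons that ratio becomes more lethal as both sugars are lowered, despite the smaller dose of inhibitor. Your healthy untreated cultures offer little reassurance, because glucose that is sufficient alone may be insufficient with 2DG competing. One untested explanation is that transporters are far from saturated at low concentrations, leaving too little residual glucose flux for survival.

The evidence is limited and comes from mouse cultures, so use 10/20 mM as a starting point and establish your own condition.

1. Run glucose alone at 10, 5 and 2.5 mM for 72 hours. This shows whether changing glucose has any effect of its own.
2. In parallel, run glucose/2DG at 10/20, 5/10 and 2.5/5 mM. This is the essential comparison. Give each mixture a control with identical glucose and mannitol in place of 2DG to match osmolarity. Count the glucose already in your medium toward these totals.
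3. Stain with propidium iodide and Hoechst, and divide propidium iodide-positive nuclei by Hoechst-positive nuclei. Compare each mixture with its own control across independent differentiations.
4. Pick a mixture with no excess death and follow it past your endpoint, for example to 96 hours. If all mixtures kill cells, try more glucose. Diluting both sugars is likely to make matters worse.
5. Confirm that this exact mixture inhibits glycolysis, for instance by a fall in NADH/NAD+ after about two hours. Neurons can be effectively inhibited and remain alive.

Do all this at the density and well volume you will use for imaging, since cells exhaust a small glucose supply sooner. Repeat it if you later add astrocytes or change alternative fuels such as pyruvate.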